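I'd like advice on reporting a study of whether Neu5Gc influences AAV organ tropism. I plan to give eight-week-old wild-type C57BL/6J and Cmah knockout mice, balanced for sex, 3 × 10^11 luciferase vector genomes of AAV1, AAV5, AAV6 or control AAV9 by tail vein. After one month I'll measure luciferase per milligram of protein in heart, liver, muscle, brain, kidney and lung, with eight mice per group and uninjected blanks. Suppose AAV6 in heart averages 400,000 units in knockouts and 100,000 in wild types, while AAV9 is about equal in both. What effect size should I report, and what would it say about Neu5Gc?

The cardiac comparison is 400,000 divided by 100,000, or fourfold. Because the same vector is compared across genotypes, differences in titre or potency between serotype preparations cancel. Blank signal would enlarge the ratio if subtracted, but should be small at these readings.

One concern is that knockouts might express any delivered transgene better, through altered physiology or genetic background. That effect would have to approach fourfold to explain the result, and it should also appear with AAV9, which uses galactose rather than sialic acid for attachment. Equal AAV9 signals make this unlikely, assuming a shared expression cassette.

A second concern is attribution. Cmah deletion removes Neu5Gc and leaves more of its precursor, Neu5Ac, throughout the body. The gain could therefore reflect better attachment to cardiac Neu5Ac or reduced sequestration elsewhere. This limits the mechanistic claim without changing the measured effect. The other organs will show whether the increase is selective for heart or general, and vector genome counts would help separate delivery from expression.

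The effect to report is fourfold higher cardiac luciferase activity per milligram of protein with AAV6 in knockouts, equivalent to a 300% increase, with a confidence interval from log-transformed individual values (noting that this analysis estimates a ratio of geometric means). The AAV9 ratio of about one and the genotype-by-serotype interaction belong alongside it. The result supports the conclusion that sialic acid composition influences transduction in a capsid-dependent way, with replacement of Neu5Gc by human-like Neu5Ac favouring AAV6 in the heart. It does not establish that Neu5Gc directly inhibits binding.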